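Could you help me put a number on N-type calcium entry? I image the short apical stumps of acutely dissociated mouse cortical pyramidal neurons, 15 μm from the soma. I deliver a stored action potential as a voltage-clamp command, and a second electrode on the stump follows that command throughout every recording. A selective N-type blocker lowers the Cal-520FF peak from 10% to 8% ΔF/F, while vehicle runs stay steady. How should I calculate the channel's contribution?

Calcium entry through every channel type depends on the local voltage waveform, so subtraction works when that waveform is the same with and without drug. A freely firing dendrite can break this condition. In proximal dendrites of mouse layer-5 neurons, T-type blockers can shrink the spike, while N-type block can broaden it by removing BK potassium channel activation. Reports differ among laboratories, so check the local spike if you ever move to unclamped cells.

Your amplifier imposes the waveform, and your second electrode shows that the stump follows it throughout. The remaining channels therefore see the same voltage in both conditions, and the ordinary calculation is right.

1. Calculate 1 − drug/control for each cell. Your values give 1 − 8/10 = 0.20.
2. Average these fractions across cells and give a confidence interval. Your steady vehicle runs indicate that no rundown correction is needed.
3. Report the result as the approximate N-type share for this waveform and location, which is 20% for the values you sent.

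You need no additional voltage imaging or BK block.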